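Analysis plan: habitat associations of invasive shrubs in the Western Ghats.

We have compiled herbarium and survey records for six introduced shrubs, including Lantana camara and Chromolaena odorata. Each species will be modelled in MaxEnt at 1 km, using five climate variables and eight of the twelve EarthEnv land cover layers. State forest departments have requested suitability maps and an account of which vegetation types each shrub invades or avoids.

EarthEnv scores blend cover with agreement among source maps. Disagreement spreads a pixel's score across classes, so shrubs recorded in poorly classified places can seem to avoid nearly everything. Habitat statements will therefore follow these checks.

1. We will tabulate response directions for important classes across all six shrubs, flagging cases where contrasting classes decline and none rises.

2. As the deciding check, we will calculate certainty, C, as each pixel's maximum class score, including unmodelled land classes and excluding open water. We will map C beside suitability and compare presences with the background distribution, since no established cutoff exists.

3. Where suitable sites have low C, we will report an association with uncertain land cover and withhold claims of avoidance or edge preference. Separating mosaics, ill-fitting classes and misclassification will require field data or independent, finer imagery.

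4. We will refit with climate alone, then with canopy structure replacing land cover, comparing predicted area, overlap and AUC. The replacement may be no better, and high AUC will not count as evidence that a layer represents habitat.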